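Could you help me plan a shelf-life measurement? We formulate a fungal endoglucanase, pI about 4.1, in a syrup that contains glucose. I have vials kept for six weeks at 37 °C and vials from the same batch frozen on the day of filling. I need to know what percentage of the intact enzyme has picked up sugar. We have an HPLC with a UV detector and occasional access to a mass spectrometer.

Use boronate affinity chromatography, and settle the loading salt first. The customary 250 mM ammonium acetate, with or without magnesium, can make an acidic enzyme stick even when unglycated, inflating your answer.

1. Remove the syrup by size exclusion.
2. Load in 100 mM ammonium acetate, pH 8.6, with no other salts. This can still capture most glycated enzyme.
3. Elute with that buffer plus 400 mM sorbitol. Less can leave protein behind, so confirm that more releases nothing extra.
4. Run frozen and warmed material at several ammonium acetate concentrations. Keep the one that gives the least binding of frozen material while replicate injections still agree.
5. Divide bound area by bound plus flow-through area, using blank-corrected 280 nm traces. Report this apparent glycated fraction for both sets of vials.

These starting values rest on one enzyme and one column type, so check both fractions by intact mass. Consider more salt only if substantial glycated enzyme (+162 Da per glucose) flows through. Look for unglycated storage variants in the bound fraction too, because subtracting the frozen value cannot correct for them.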